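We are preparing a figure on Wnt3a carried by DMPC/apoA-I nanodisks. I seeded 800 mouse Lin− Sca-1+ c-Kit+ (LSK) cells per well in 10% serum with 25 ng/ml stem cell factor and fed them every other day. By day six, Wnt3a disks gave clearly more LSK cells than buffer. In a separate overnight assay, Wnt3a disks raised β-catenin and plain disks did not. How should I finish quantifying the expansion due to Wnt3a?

Put plain disks into the six-day growth experiment, alongside fresh buffer and Wnt3a-disk wells. Under your conditions, expect them to lift both total and absolute LSK counts above buffer even though β-catenin stays flat. Your present comparison probably gives Wnt3a credit for some carrier-driven growth. HDL's inhibition of progenitors in vivo or under LDL stimulation does not predict its behavior alone in these wells.

Give both disk arms the same lipid composition, total lipid, apoA-I and feeds, and match leftover detergent in all arms. Include a plain-disk dose series lasting until harvest, because the evidence is narrow and you need the size of the effect in your hands.

At harvest, record viable cells and multiply by their LSK fraction. Plot both counts. Within each independent sort, plain divided by buffer gives the carrier effect, while Wnt3a disks divided by plain gives the added Wnt3a effect for your figure. Test these with pairing by sort, and label the outcome LSK expansion unless you also transplant the cells.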